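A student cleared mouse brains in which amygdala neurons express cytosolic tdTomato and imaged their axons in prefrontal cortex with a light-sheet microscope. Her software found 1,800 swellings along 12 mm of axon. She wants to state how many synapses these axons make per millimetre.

Cytosolic tdTomato shows only axonal volume.

**Is the answer 150?** That is swelling density. Some swellings lack synapses, even large ones, and synapses between swellings go uncounted.

**Can she borrow a correction?** She cannot assume one fits. Labs' results differ, and whether pathway or method explains this is untested.

**What should she do?** She should check her axons by electron microscopy, measuring the fraction of swellings that are synaptic (p) and of synapses detected optically (s), then calculate 150 × p / s. Otherwise, she should report swelling density with a sensitivity range covering both errors.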